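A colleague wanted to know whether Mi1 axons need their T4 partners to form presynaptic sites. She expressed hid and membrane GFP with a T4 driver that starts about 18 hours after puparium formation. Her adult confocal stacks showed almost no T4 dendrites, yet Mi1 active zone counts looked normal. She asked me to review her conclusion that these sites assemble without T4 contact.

Measure how much T4 membrane remains while the sites assemble before making that claim. Hid has to accumulate, the neurons have to die, and their remains have to be cleared. In the pupal brain, roughly half the signal may persist more than two days after driver onset, even when adults show almost none. Her Mi1 axons may have had plenty to touch.

She should add a driver starting at least 36 hours before assembly, then image both lines and controls at the beginning, middle and end of assembly. For each brain, R is mean GFP divided by mean neuropil counterstain at a matched location and depth. Loss is 1 − mean R(ablated) / mean R(same-age controls).

Lines that look alike in adults can differ greatly here. She should take the one leaving the least membrane during assembly, with layers and Mi1 targeting intact, and recount. The expected delay rests on few brains, so her own time course must decide. Normal counts would support independence only for the period when T4 was largely gone.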